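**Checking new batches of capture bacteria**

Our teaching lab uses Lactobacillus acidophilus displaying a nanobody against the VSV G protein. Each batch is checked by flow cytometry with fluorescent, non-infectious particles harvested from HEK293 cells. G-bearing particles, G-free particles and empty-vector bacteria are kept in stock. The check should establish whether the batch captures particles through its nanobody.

Both particle stocks carry HEK293 glycoproteins, which probably bind bacterial lectins. G-free particles may stick more, exaggerating background.

1. Bind in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside, because albumin alone leaves sugar-binding sites open. Skip the sugar for mannose-recognizing binders.
2. Initially test every strain and particle pairing with and without sugar, because this system is unvalidated. Look for severalfold lower G-free binding with capture intact.
3. Subtract empty-vector from display signal using G-bearing particles, because some natural adhesion survives the sugar.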